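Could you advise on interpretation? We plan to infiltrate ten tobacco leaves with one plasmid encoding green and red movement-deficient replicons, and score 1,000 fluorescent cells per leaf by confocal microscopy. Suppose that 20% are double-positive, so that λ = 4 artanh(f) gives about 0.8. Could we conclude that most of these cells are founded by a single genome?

You have one measurement and two unknowns, and your formula settles one of them by decree. Whenever that is done wrongly, the other is bent to fit. Psychologists who decide beforehand how many spots in a picture attract remembered locations can end up misplacing those spots for this reason.

Your decree is that the colours found equally often. If they don't, many cells with several founders will show one colour, and you'll mistake them for singly founded cells. So 0.8 would be only a lower bound.

A common plasmid evens out delivery alone. Green can make up as little as 13–32% of founders, which can cut the estimate in half, so you need to estimate share and number together. Record green-only (G), red-only (R) and double-positive (B) cells per leaf, and use λ = ln(1 + B/R) + ln(1 + B/G), where the first term is green's contribution. Your same 20%, with G = 50, R = 750 and B = 200, would mean λ near 1.8 and a 13% green share. Bootstrap whole leaves before making any claim about single founders.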